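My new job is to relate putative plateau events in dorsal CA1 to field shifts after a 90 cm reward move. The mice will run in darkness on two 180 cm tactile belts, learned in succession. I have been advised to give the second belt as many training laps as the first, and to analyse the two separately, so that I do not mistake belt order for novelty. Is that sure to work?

Will it show whether a reward bias outlasts novelty? Yes. Will it make the belts equivalent? In the tactile-belt setup where the bias is established, it does not. About half the retained fields follow the reward on belt two and very few hold their place, whether that belt is new or well practised. Matching also leaves total practice unequal, so coming second would remain only the likely cause.

Since the picture varies from lab to lab, I need a pilot: a few trained mice, tested on belt one and then on a new belt the next day. I will take 100 laps on each side of the move and sort shifts into space-referenced (0–15 cm), intermediate (16–74 cm) and goal-referenced (75–90 cm), per mouse, also counting cells without a field in either block.

A clear goalward change would call for counterbalanced belts, a group retested on belt one, and a group tested after about 700 fixed-reward laps on each. I will book the pilot now and relate plateaus to shifts within first and second belts separately.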